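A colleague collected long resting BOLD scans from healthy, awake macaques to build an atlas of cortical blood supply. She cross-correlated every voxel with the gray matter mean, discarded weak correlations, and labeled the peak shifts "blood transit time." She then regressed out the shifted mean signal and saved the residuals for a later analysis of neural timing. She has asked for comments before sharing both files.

The transit label claims too much. In healthy human cortex, arterial arrival differs by about half a second at most, whereas local hemodynamic response timing differs by seconds. A simultaneous trigger can thus imitate a wave, and her map may mainly show how quickly each region's vessels respond.

The evidence comes from humans, and laboratories disagree, so she should test this in her animals. She can present a wide-field reversing checkerboard, 6 seconds on and 24 off, and map lags against the activated region's mean. She should center this map and the resting map, correlate them over shared voxels, and test the Fisher-transformed correlations across runs. Agreement would show that the pattern can appear without travel, although lag alone cannot separate arrival from response.

The residuals also need attention. Network signals pass through the same vessels and carry similar delays, which survive removal of the shifted mean. She can check by mapping lags within individual networks, and should correct for regional hemodynamic timing before drawing conclusions about neural order.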